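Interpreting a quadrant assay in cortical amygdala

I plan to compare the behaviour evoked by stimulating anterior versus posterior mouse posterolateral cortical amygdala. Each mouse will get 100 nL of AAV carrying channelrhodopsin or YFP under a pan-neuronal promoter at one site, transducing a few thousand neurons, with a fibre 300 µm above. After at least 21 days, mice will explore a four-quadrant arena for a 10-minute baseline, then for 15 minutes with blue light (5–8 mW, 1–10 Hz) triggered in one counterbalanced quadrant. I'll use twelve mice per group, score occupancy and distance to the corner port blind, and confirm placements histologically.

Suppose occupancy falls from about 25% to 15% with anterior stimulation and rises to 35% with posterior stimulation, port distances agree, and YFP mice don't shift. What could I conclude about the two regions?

Because the light comes on only in one quadrant, each mouse controls its own stimulation, and occupancy reveals whether it seeks or avoids that activity. The YFP mice control for light, heat and surgery. Channelrhodopsin probably recruits more neurons, more synchronously, than an odour does, but both sites receive the same virus volume and light. If heavy activation were simply unpleasant or rewarding, both groups should shift the same way, whereas yours move about ten percentage points in opposite directions, with port distances agreeing.

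You could conclude that the regions differ functionally: under this stimulation, activating anterior posterolateral cortical amygdala is sufficient to drive avoidance, and activating the posterior domain is sufficient to drive approach.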